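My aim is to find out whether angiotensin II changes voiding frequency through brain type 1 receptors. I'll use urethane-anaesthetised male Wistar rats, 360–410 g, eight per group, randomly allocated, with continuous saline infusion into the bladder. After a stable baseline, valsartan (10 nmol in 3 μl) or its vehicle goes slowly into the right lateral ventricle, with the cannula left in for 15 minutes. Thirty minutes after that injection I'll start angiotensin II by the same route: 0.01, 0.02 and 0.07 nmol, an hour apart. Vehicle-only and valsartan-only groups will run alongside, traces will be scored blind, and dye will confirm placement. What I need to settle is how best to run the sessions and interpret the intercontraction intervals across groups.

Attributing an effect to the brain depends on the valsartan acting there, and some will eventually drain into blood. However, 10 nmol is about 4.4 μg, or 11 μg/kg, roughly a hundredth of the milligram-per-kilogram doses usually used for systemic blockade. Gradual escape and heavy plasma protein binding will reduce free exposure further, while the initial concentration in cerebrospinal fluid will be roughly tens of micromolar. Angiotensin II escaping from the ventricle is also diluted and rapidly degraded. A peripheral explanation is therefore unlikely, and the same valsartan dose given intravenously would be optional confirmation.

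I also considered whether blockade will last, since your final dose comes 150 minutes after pretreatment. Cerebrospinal fluid turns over during that time, but valsartan starts thousands of times above its nanomolar binding affinity, leaving considerable margin. If inhibition weakens only at the last dose, that could reflect clearance or competition from more agonist, and would not by itself implicate another receptor.

Your design should answer the question as it stands. Keep temperature, anaesthetic depth and bladder infusion rate steady, and give the control groups matching injection volumes at matching times. Average intervals over a fixed window after each dose, long enough to include several voids, and express them relative to each rat's baseline, retaining the readings just before each injection to show carryover. The key test is whether the angiotensin effect relative to vehicle-only rats exceeds the effect of valsartan plus angiotensin relative to valsartan-only rats, using a repeated-measures model. I would expect dose-related shortening of the interval that valsartan reduces or prevents, with little change from valsartan alone. That pattern would support brain type 1 receptors increasing voiding frequency under urethane, although it would not identify the nucleus involved.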